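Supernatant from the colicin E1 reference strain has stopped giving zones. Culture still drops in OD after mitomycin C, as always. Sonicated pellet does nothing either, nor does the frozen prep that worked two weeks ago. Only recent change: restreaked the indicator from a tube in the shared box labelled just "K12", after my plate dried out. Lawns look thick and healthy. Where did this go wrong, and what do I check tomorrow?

The new indicator is almost certainly the problem, since even your previously good prep fails on it. That "K12" could be a btuB or tolC mutant, carry a plasmid conferring E1 immunity, or be something else entirely. The OD drop suggests induction is fine.

Tomorrow, get a documented sensitive strain, ideally your original freezer stock or MG1655. Spot tenfold dilutions of the frozen prep and fresh supernatant on soft agar lawns of that and the "K12". Zones on only the trusted strain settle it. If neither clears, make a fresh prep from the producer's freezer stock.

If you still have the dried plate, flooding it with broth may rescue your old indicator. Freeze your own stock of whichever works.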